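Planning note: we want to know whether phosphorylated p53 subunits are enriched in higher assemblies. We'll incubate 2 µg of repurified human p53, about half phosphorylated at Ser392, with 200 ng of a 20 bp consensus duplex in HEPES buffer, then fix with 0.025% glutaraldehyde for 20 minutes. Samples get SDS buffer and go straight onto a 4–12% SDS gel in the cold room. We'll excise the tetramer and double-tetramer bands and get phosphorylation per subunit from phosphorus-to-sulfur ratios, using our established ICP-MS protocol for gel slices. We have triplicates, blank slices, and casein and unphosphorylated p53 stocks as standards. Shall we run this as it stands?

A phosphorus-to-sulfur ratio reports phosphorylation only if the phosphorus in the slice belongs to the protein. HEPES adds no phosphorus, and sulfur background from buffer and SDS should be covered by your blanks and established protocol. Glutaraldehyde adds neither element and should leave phosphoserine intact.

That leaves the duplex. Your 2 µg of p53 is about 45 pmol of subunits, carrying roughly 23 pmol of phosphate. The DNA is about 15 pmol, carrying nearly 600 pmol of phosphorus. Ordinarily SDS would unfold the protein and a 20 bp duplex would run far ahead. Here, though, you first crosslink a tetramer that wraps around its site, then load without heating and run cold. Glutaraldehyde reacts poorly with duplex DNA, but it need only hold the protein together well enough for some DNA to stay bound.

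Would a little matter? A half-phosphorylated tetramer has two phosphorus atoms and a duplex has about 38, so retention by just one tetramer in twenty would double your signal. If tetramers and double tetramers retain different amounts, that would look exactly like enrichment or depletion. Triplicates would reproduce the error, and neither blank slices nor DNA-free standards would reveal it.

I can't predict how much DNA survives, but I think enough to distort the comparison is likely, so I wouldn't run this unchanged. First take unphosphorylated p53 through the entire procedure with and without the duplex, and measure both bands. If DNA raises their phosphorus, add a nuclease digestion after fixing and quenching, and trust the real samples only once that control falls to background, since bound DNA may be partly protected.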